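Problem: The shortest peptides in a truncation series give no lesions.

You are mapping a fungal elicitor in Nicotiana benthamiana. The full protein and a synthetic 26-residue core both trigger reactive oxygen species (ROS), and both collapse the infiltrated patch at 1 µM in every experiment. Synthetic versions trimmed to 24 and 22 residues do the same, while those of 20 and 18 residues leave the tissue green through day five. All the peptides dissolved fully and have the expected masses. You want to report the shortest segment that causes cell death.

Most people would first order peptides that close the gap between the last active length and the first inactive one, and here that is the right step.

Peptide mapping can mislead when a free core triggers ROS but fails to kill, because the same segment may kill when attached to a carrier such as His-tagged maltose-binding protein. In that case, death has to be mapped with purified fusions. Your synthetic core already kills reliably, as do two shorter versions, so free peptides are suitable for this elicitor.

Starting from the 22-mer, remove one residue at a time from each end separately, then test a peptide combining the tolerated deletions. Infiltrate each at 1 µM, with buffer, the 26-residue core and the full protein on the same leaf. Score on days two to five in three independent experiments.

Report the shortest consistently lethal segment as the minimum for cell death as a free peptide at 1 µM. If you also want the ROS minimum, measure it separately, since the boundaries can differ.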